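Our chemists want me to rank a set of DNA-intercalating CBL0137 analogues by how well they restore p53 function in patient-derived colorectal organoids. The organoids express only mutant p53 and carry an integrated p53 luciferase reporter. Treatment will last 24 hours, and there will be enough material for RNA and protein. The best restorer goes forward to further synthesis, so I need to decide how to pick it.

The natural first move is to rank by luciferase and confirm the leaders with qPCR and a p53 blot. That could select a compound that restores nothing. CBL0137 activates an integrated reporter in p53-mutant and knockout cancer cells, and induces endogenous targets largely without p53. The reporter effect tracks histone eviction, so I might simply be ranking the analogues on that. My own hunch is that stripping nucleosomes lets paused polymerase get going. Still, these are new compounds in organoids, and the findings depend on which lab you ask, so I'll test it here.

The essential material is a matched organoid line with the mutant TP53 deleted, since a drug can't restore a protein that isn't there. I'll verify several knockout clones and pool them. I also want a wild-type reporter line and its own knockout, to show that the assay recognizes real p53 activity.

All of them get 24 hours with vehicle or a tight dilution series of each analogue. The parent compound peaks at only about 0.5–1.5 μM in wild-type HT1080 reporter cells, so tenfold steps won't do. For controls I'll start with 1 μM CBL0137 for histone eviction and 500 μg/ml Zeocin, which should induce only the wild-type line.

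I'll measure luciferase, CDKN1A, MDM2 and PUMA throughout, and calculate both the absolute rise and the fold over vehicle. Deleting functional p53 can take basal reporter activity down over 500-fold, so folds alone won't compare fairly across lines.

Provided Zeocin behaves, any induction clearly above vehicle and background in the knockout has a p53-independent component, while induction abolished by deletion is p53-dependent. Until those lines are ready, I can tell the chemists only which compounds raise the reporter and transcripts. I'll rank the analogues by how much of their absolute response is lost when mutant p53 is deleted, and nominate a restorer only from those that need the protein.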